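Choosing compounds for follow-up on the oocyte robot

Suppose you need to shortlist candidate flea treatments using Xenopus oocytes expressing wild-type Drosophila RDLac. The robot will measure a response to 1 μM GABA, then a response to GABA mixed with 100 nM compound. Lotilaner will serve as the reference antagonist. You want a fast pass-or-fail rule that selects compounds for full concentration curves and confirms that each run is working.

A rule based on one drug pulse would reject your own reference. Here lotilaner typically increases the first peak by about 30% and reduces the second to about 30% below baseline. A two-pulse mean would also miss it.

1. Load a previously unexposed oocyte for every test, because a reused cell cannot be trusted to show first contact.
2. Hold at −80 mV and program five 30-second pulses of 1 μM GABA at one-minute intervals. Low agonist limits desensitization. Require stable, clearly measurable final responses, since everything is scaled to them.
3. Deliver compound with GABA at least twice, without preincubation, so that both the initial effect and later block are visible.
4. Export each peak and 30-second current divided by the same measurement from baseline pulse five. This corrects for expression level.
5. Run 100 nM fipronil in separate cells and require inhibition from the first pulse. Keep these cells wild-type, because its first-peak effect nearly vanishes on A301S/T350M receptors.
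6. Run 100 nM inactive lotilaner enantiomer in other cells and require a mean within about 10% of baseline. Know its chiral purity, since a small decline may reflect residual active drug or desensitization.
7. Average each pulse over about ten cells, because the overshoot is highly variable. Inspect pulse one for every candidate, as it is unsettled whether other isoxazolines share the effect.

Why would an antagonist increase the current? Nobody knows yet. Lotilaner might first sit in a position that increases current and then move to a site that stabilizes the closed channel, but that is a guess, and the selection rule doesn't depend on it.

Advance compounds whose later peaks are inhibited relative to the inactive control. Log an unchanged or reduced first peak as ordinary onset and a raised one as a first-contact effect, then measure their IC50s separately with preincubation.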